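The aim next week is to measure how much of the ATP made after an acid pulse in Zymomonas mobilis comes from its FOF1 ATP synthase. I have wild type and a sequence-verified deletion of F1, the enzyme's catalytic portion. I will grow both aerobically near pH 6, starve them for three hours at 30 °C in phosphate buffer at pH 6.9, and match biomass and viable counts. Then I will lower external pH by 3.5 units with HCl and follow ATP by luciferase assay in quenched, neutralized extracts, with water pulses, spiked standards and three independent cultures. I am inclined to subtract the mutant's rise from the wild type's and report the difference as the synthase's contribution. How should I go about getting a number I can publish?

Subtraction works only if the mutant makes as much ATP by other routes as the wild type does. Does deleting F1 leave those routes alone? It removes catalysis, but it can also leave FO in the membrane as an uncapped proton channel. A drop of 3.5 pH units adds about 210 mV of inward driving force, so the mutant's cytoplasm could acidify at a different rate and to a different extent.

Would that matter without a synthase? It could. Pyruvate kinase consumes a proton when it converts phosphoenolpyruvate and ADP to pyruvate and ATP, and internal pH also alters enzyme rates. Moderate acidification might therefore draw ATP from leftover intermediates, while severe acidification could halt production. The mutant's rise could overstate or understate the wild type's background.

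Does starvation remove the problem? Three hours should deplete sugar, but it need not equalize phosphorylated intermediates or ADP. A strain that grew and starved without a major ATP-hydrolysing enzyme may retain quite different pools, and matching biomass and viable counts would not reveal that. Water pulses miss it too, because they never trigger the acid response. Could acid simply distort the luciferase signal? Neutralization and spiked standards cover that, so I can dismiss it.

How, then, would I interpret a mutant that showed no rise? I would need to see it produce ATP from something that bypasses the synthase, in the same starved state. Colony counts allow time to recover on rich medium, whereas a glucose pulse asks whether glycolysis works at that moment. A poor response would disqualify the strain as a blank.

Your design could not predict the outcome, but this failure has been observed experimentally in starved Zymomonas lacking F1. The record is sparse, and proton leakage remains only a possible explanation. Cells lacking FO instead can handle glucose normally while keeping part of the acid response.

Before calculating anything, give portions of each starved culture 5 mM glucose alongside the acid and water treatments, and include an FO deletion if you can obtain one. Only a mutant with a wild-type glucose response should enter the subtraction, and even that estimate is provisional. Without one, I am confident that the defensible claim is an acid-induced rise compatible with synthase activity, with its share undetermined.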